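A well of bacteria can keep its full reporter signal while a test compound cuts protein secretion by a third. The reporter responds to secretion through feedback, which probably engages only after a severe block, so screens discard modest inhibitors. More generally, a readout that distinguishes all from nothing may be blind to much of what lies between.

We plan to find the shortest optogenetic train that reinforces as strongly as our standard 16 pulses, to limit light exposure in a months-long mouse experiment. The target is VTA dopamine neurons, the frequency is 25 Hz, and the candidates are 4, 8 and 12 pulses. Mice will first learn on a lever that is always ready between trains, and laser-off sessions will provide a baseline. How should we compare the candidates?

The aim is to show that a reduction costs nothing, and the handiest test is one that a small input may already saturate. On such a plateau, substantial losses leave no trace. Removing pulses resembles partial inhibition, and press rate resembles the reporter, although its plateau probably reflects motor speed. The laser-off baseline proves only that total loss is detectable. We could end up committing months to a much weaker reward.

Immediate re-arming can make 4 pulses look as good as 16. Impose an uncued 1 s lockout from train offset, which can reduce 4-pulse responding to the floor and 8-pulse responding partway while sparing 16. Treat this as a starting value, because experience differs among laboratories: waits of 3 s can defeat every train in mice, whereas rats can tolerate 20 s intervals. Ratios of 5–10 presses are also worth piloting, though they are known to separate frequencies in rats rather than durations. Confirm that your schedule distinguishes 4 pulses from 16, and accept a shorter train only if it matches the standard there.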